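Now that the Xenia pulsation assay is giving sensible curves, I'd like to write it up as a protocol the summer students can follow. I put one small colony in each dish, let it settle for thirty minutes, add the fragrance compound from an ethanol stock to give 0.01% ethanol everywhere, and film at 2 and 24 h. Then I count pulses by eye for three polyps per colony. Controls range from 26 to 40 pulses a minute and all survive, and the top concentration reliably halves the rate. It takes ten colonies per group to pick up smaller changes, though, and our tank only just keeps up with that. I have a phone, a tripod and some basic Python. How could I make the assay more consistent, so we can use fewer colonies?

The biggest gain will probably come from filming each colony before dosing and using it as its own baseline. Much of that 26 to 40 spread is likely to be differences between colonies, which then drop out. Keep the ethanol controls to capture drift, and analyse the final rate with baseline as a covariate, keeping the colony as your replicate.

Check the benefit first by filming six to eight control colonies at baseline, 2 and 24 h. A correlation of 0.7 between baseline and later readings halves the unexplained variance, so about six colonies could do the work of ten. Also film every 15 minutes after transfer to see whether thirty minutes is really enough. If rates are still changing, settle them longer, or overnight.

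If individual colonies wander between readings, tighten the conditions. Hold dishes within 0.5 °C in a water bath, fix the light, water depth and time of day, and stop any flow for the same interval before filming. Dose without moving the colony, randomise dish positions, and spread fragments from each parent across treatments. Give the students an exclusion rule to apply before dosing, such as a baseline below 25 pulses a minute.

Next, count five or six mature polyps for a full minute each, with filenames coded to hide the treatment. Python can take over the tedious part. Film from above at 30 frames per second with focus and exposure locked, use OpenCV to extract mean brightness from a box around each polyp, then smooth the trace and count with SciPy's find_peaks. Validate it against about twenty hand counts, including slow polyps, since opening and closing can register as two pulses. Record stopped polyps as zeros so that students don't select only active ones.

If supply is still tight, try fragments of five to ten polyps on small plugs, healed for about two weeks. Each parent goes further, and students can move them without touching tissue.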